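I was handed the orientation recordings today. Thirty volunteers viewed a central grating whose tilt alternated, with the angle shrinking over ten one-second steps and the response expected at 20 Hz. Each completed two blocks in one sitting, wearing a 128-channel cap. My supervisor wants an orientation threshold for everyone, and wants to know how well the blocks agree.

My habit would be the whole-head average reference, but it leaves shared occipital background in place and can bring in jaw and movement artifacts. Preserving microvolts is no help if the small tilts drown in noise.

If the map peaks tightly at Oz, I'll fix bad channels and subtract the mean of Oz, O1, O2, POz and Iz everywhere. That works like a Laplacian. I'll lose some response, but probably proportionally more noise, which should steady the thresholds.

Next I'll average each step's waveforms and Fourier transform them. My z is the 20 Hz amplitude minus the mean of the 13–18 and 22–27 Hz bins, divided by their standard deviation. I mustn't pool the five channels, since they now sum to zero. I'll take the single electrode with the best mean z across the five largest tilts. Working toward smaller tilts, I'll mark the last nonsignificant step where at least three of the previous four exceed 2.33.

The evidence for this gain is limited, so I'll run both references and compare failed estimates and between-block ICC(3,1).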